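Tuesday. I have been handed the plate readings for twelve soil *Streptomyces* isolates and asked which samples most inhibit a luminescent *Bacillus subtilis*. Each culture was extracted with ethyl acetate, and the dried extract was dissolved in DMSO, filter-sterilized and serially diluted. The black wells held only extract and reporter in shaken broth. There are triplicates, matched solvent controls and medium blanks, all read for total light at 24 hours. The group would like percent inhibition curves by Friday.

Can I trust a partial loss of light here? I would hesitate if isolates were growing on agar in these wells. Under an agar overlay, a poorly diffusing antibiotic can spare reporter cells at the wall, and their glow masks the producer. A living isolate can also dim the reporter through competition. That arrangement calls for adding the reporter in broth, waiting 24 to 48 hours and counting only wells at background.

But these wells held sterile extract in shaken liquid. There is no gel to shelter a rim of survivors and no second organism to compete. Intermediate readings carry the dose information I need, so I will do the ordinary analysis.

1. I will check the controls on each plate, using Z′ = 1 − 3(solvent control SD + blank SD)/(solvent control mean − blank mean). I want a value above 0.5.
2. For every well, I will calculate percent inhibition as 100 × [1 − (sample − blank mean)/(solvent control mean − blank mean)], with controls from the same plate.
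3. I will plot all three replicates against log concentration and look for disagreement that suggests a pipetting error.
4. I will fit a four-parameter logistic curve for each extract and report the concentration that halves the light, with its confidence interval.
5. Where inhibition never reaches 50%, I will report that value as above the highest concentration tested.
6. I will order the extracts by these values, noting where the uncertainty is too large to separate them.

In the summary I should say that the ranking describes crude mixtures, so it reflects both the amount and the activity of whatever they contain. Reduced light also does not establish killing, which would need viable counts. Nothing here requires a new assay, and I can start on the curves today.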